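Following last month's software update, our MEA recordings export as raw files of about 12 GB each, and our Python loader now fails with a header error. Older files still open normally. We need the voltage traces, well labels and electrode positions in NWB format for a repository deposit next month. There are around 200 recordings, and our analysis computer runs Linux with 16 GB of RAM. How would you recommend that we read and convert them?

I would read the files with the vendor's current reader and stream them into NWB in chunks. The update has probably changed the header format, so your data are likely intact. Avoid bypassing the header check, which can silently scramble channels.

1. Back up the originals, about 2.4 TB, and allow as much again for output. Open a failing file in the vendor software and compare checksums with your Linux copy to exclude a bad transfer.
2. Inspect an old and a new file with `file` and `xxd -l 256`. If the new one is HDF5, explore it with h5py.
3. Try updated readers in a fresh environment. SpikeInterface and NeuroConv cover several MaxWell, 3Brain and Multi Channel Systems formats. If these are Axion .raw files, use Axion's current MATLAB AxionFileLoader and write one well or time block at a time to binary or HDF5. Save the sampling rate, voltage scaling and channel map alongside.
4. Write with NeuroConv, or PyNWB with a chunk iterator. Use a buffer of about 1 GB, gzip level 4 and one file at a time. Keep the native integers and store the conversion to volts, since converting int16 to float64 quadruples memory use.
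5. Create one NWB file per recording and one electrode group per well, with well labels, electrode labels and positions in micrometers in the electrodes table. Take channel order from the file and geometry from the plate specification.
6. Validate one conversion before batching. Compare duration, amplitudes and well assignments with the vendor viewer, ideally using a known silent well, then run NWB Inspector.
7. Batch with a restartable script that deletes intermediates, allowing several days.

If no reader works, ask the vendor for a batch export to the previous format or a documented one, making sure it contains continuous voltages. Send that request now, and upload one trial file this week, because missing repository metadata and transfer time could threaten your deadline.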